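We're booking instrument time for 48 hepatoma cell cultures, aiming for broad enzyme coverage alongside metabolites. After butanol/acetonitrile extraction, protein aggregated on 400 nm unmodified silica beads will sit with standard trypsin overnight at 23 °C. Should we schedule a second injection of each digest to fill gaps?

First consider that you're extracting from a packed solid. Whatever stays enclosed is absent from every repeat measurement. Peptide made by leaky bacteria can similarly escape chromatography, probably inside membrane vesicles, even while added free peptide assays perfectly.

Your aggregates probably withhold protein from trypsin, so you'd pay for 48 extra injections and still undercount enzymes. Few missed cleavages would reassure you falsely, since they describe only released peptides. The overnight digest can look cleanest while identifying the fewest proteins.

Schedule same-day digestion with heat-stable rapid trypsin in its buffer: 1:10 enzyme:protein, 60 °C, 1,000 rpm, 40 minutes. It should give roughly a quarter more proteins. Pilot four replicates of each method, and use the identifications and quantitative reproducibility to decide whether you still need second injections.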